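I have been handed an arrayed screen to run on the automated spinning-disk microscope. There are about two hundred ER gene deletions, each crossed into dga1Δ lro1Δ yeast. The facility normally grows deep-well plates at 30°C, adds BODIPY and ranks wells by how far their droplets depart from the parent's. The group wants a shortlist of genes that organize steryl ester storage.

My ranking needs mutants to stand apart, but at 30°C these cells barely make droplets, and even a seipin knockout could blend in. Imaging more fields won't strengthen the phenotype. I'll set the incubator to 37°C for 24 hours to boost steryl esters and droplet numbers. Plates may behave differently from flasks, so I'll first try parent and sei1Δ wells at both temperatures. I'll launch once warming adds parental droplets and sei1Δ stands out, then flag any strain that dies or fails to reach stationary phase.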